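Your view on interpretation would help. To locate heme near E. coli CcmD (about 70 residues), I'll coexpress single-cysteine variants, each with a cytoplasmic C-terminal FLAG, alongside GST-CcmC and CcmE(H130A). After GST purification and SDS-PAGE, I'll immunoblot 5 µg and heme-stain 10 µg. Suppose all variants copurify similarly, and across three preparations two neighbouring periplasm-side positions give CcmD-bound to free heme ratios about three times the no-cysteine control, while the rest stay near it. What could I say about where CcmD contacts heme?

Let's follow the heme. It enters the CcmCD complex and is held at the periplasmic site with CcmE. Because H130A removes CcmE's covalent attachment residue, the heme stalls there. A nearby CcmD cysteine can then react with a vinyl group. We purify through GST-CcmC, so the CcmD we recover belongs to complexes, and similar copurification argues against differences in assembly. In SDS, crosslinked heme stays with CcmD while most of the rest runs to the front.

Our first concern is that tagged CcmD is only about 9 kDa and runs near that free heme. Could we be measuring smear, or heme clinging to a hydrophobic peptide? Some background is likely, but the no-cysteine control shares it, as do the other variants. It would have to triple repeatedly at just two adjacent positions, which is unlikely. Provided the bands are resolved and the stained one aligns with FLAG, shared background mainly makes the enrichment look smaller.

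Next, could the denominator have fallen? Free heme can be lost during purification, electrophoresis or transfer, but we would need about two-thirds of it to disappear selectively in those two variants while the CcmD signal stayed constant. Ordinary handling losses would not follow position, and the raw band intensities would reveal such a drop.

Finally, could released heme react with cysteine after denaturation? Then we would expect labelling across many positions, since unfolding removes most of their differences. Two neighbours on the side where heme is held fit a reaction in the folded complex much better.

We can therefore say that these two periplasm-side positions lie close to heme, probably within reach of a vinyl group, in the stalled CcmCDE complex. That supports CcmD forming part of the heme site's surroundings. It does not make the native residues iron ligands, and negative positions may still be close but poorly oriented or oxidized.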